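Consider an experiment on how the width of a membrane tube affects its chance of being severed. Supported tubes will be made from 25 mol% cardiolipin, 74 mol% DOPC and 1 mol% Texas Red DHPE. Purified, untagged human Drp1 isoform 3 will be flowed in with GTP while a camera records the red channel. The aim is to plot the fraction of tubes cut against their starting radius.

In any fluorescence assay, first ask which molecule carries the fluorophore. When it is purified Drp1, the choice matters greatly. On cardiolipin membranes without adaptors, isoform 3 loses nearly all its lipid-stimulated GTPase activity after Alexa 488 maleimide labeling of native cysteines, and it is weakened by GFP at either terminus. Because findings are not uniform across laboratories, such probes must each be checked alone for binding and stimulation.

In the present experiment the fluorophore is on a lipid, and the enzyme is unmodified. There is no protein probe to validate, and the standard procedure applies.

Begin by drying the lipid mixture on a passivated coverslip. Assemble the flow chamber, hydrate the lipid, and draw out tubes with a flow of buffer. A suitable assay buffer is 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂.

Next, image the tubes before adding protein. Membrane area per unit length is proportional to radius, so background-corrected fluorescence per unit length is too. A flat bilayer of the same composition supplies the calibration of brightness per unit area.

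Then introduce 1 µM Drp1 with 1 mM GTP, and record for a fixed time at constant temperature under low illumination. A cut appears as a dark gap whose edges retract. A spot that dims but remains continuous is scored as a constriction. Record a chamber without GTP to allow for breakage caused by flow or light.

Finally, group the tubes by starting radius. Within each group, divide the number cut at least once by the number observed, using equal lengths of tube. Repeat with independent preparations, and report the resulting curve directly as the radius dependence of severing by unmodified Drp1.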